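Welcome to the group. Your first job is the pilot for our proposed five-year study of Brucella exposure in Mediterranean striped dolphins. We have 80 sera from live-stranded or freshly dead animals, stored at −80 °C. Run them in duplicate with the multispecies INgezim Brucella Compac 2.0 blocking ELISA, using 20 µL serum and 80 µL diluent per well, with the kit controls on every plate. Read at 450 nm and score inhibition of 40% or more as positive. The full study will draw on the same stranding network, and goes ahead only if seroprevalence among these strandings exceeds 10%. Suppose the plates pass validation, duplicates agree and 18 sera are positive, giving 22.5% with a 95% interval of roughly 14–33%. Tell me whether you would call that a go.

At face value we have a go, since even the bottom of the interval exceeds 10%. Stranded dolphins may not represent the wild population, but our threshold concerns strandings from this same network, so we can let that go. Storage at −80 °C preserves antibodies well, and the controls and duplicates argue against a handling problem.

What we have not established is that 40% inhibition means exposure in a dolphin. The blocking format avoids needing an antibody against dolphin immunoglobulin, but the kit's working dilutions and cutoff come from livestock. We are using serum at one in five, and anything in that fairly concentrated sample that hinders the kit's monoclonal antibody counts as signal. Dolphin serum components, postmortem changes or cross-reacting antibodies could do so. Kit controls would not reveal this, and duplicates would faithfully repeat it.

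Could that change our decision? If we assume perfect sensitivity for illustration, a true prevalence of 10% with false positives in 14% of unexposed animals would give almost exactly our result. A false-positive rate of only about 5% would pull our lower limit below the threshold. We do not know that either rate applies, but our interval covers only sampling error. Missed infections would work in favor of a go, although we cannot count on the errors cancelling.

Brucella ceti does infect these dolphins, so the result may well be real. Still, I am confident that this ELISA alone is too little to commit five years on, and we should not call it a go yet. We will send the 18 positives, blinded among a similar number of negatives, to a reference laboratory for independent serology suited to cetaceans, and proceed if the confirmed prevalence still clears 10% with its uncertainty included.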